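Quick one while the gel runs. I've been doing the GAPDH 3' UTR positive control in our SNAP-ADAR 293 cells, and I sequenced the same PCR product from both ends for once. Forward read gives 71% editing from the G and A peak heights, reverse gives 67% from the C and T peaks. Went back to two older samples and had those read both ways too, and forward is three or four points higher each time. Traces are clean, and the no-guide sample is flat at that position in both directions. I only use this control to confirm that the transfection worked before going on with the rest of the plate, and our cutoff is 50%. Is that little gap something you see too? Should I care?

That gap is normal, and you needn't care for this purpose. Sanger peak heights depend on the dye and the neighboring bases, so G against A on one strand rarely gives exactly the same ratio as C against T on the other. A consistent three or four points is typical of that bias, and your clean traces and flat no-guide sample say the editing is real.

Both 71% and 67% comfortably clear your cutoff, so carry on with the plate. One read is enough in future, as long as you keep the same primer and direction so that runs stay comparable.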